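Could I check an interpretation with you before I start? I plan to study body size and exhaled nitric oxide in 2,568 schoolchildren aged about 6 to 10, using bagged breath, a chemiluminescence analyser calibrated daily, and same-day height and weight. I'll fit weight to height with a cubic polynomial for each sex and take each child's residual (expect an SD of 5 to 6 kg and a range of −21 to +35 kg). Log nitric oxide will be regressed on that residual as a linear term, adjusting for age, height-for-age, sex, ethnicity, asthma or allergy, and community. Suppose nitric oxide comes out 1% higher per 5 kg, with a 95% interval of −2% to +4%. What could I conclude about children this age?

I'll start with whether that precision is believable. If log nitric oxide has a residual SD of roughly 0.6 to 0.8, then 2,568 children with a weight spread of 5.5 kg give a standard error of about 1.1 to 1.4% per 5 kg. That matches an interval of roughly three points either way.

Could a few extreme children be steering the slope? The total sum of squared weight residuals is about 2,568 × 30, or 78,000 kg². A child at +35 kg contributes 1,225, only 1.6% of that. Even with double the expected nitric oxide, that child would shift the slope by roughly 0.15 percentage points per 5 kg. It would take around ten such children, all deviating the same way, to move it by one standard error, and there is no apparent effect here to explain away. A single slope could hide a U shape or a change confined to severe obesity, so I would glance at a spline, but the bulk of the children are well represented.

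Could the bags erase an association? At tens of parts per billion, oxidation by oxygen takes far longer than the hours before analysis, and the analyser is nowhere near saturation. Exhalation flow and ambient nitric oxide matter more, but they mostly add scatter that the interval already includes. To cancel a real effect of 10% per 5 kg, they would have to track weight about equally strongly at the same age and height, which seems unlikely.

I would conclude that, in children aged about 6 to 10 from similar populations, weight for height has little or no average linear association with exhaled nitric oxide after these adjustments. A child 10 kg heavier than a comparable peer would be expected to have about 4% less to 8% more, under 1 ppb at a typical 10 ppb. I would word this as a finding about relative weight, since height has been adjusted out and may itself matter, and the extremes are less precisely covered.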